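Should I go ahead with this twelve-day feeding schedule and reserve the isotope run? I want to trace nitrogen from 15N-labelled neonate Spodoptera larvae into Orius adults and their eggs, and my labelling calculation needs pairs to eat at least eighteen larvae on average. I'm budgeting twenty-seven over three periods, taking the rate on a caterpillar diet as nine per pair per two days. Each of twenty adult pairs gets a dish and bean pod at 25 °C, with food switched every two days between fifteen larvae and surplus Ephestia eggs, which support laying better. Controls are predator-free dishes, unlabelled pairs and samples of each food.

Nine larvae per pair per two days is a rate for predators living on caterpillars. Reaching eighteen requires six per period, so the budget tolerates a fall of one third, provided nothing in the dish suppresses feeding further.

The bean pod supplies moisture and a laying site, but it also feeds and shelters the larvae. Some label dilution is possible, although replacing larvae limits their time on unlabelled food. Predator-free dishes account for background deaths, and fifteen larvae are enough to allow nine kills. Unlabelled pairs and food samples cover the isotope baselines.

The Ephestia eggs are harder to dismiss. Besides supporting laying, they fill the predators with rich food that takes no effort to subdue. A pair coming off two days of surplus eggs may ignore wriggling larvae for much of the next period, getting by on reserves and the pod until eggs return. Serving the foods separately does not prevent this carryover, and at least two of your three larval periods follow eggs. If one of the two days were lost each time, intake would be about thirteen or fourteen when starting with eggs, and only just eighteen when starting with larvae. The true reduction is unknown, but it could consume the whole margin, and none of the controls would warn you beforehand.

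Hold the isotope reservation while you run about ten pairs through eight days of eggs, larvae, eggs and larvae, using unlabelled prey and correcting for predator-free losses. If consumption averages comfortably above six per larval period, book the run and keep the schedule. If it is near or below six, give the three larval periods consecutively at the start, where your assumed rate applies, and accept that laying may be lower.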